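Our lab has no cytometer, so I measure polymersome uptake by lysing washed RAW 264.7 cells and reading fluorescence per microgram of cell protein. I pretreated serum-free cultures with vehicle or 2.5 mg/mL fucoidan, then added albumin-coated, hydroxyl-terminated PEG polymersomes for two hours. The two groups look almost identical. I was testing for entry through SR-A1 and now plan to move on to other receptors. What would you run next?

The usual reaction would be to cross SR-A1 off and try another inhibitor, but your flat result could contain two opposing effects. Under these conditions fucoidan can stimulate uptake of uncoated polymersomes, potentially enough to conceal receptor blockade. A lysate reports only the net change.

Repeat the assay with uncoated particles alongside coated ones, on washed cells without serum. Give both vehicle and a fucoidan series reaching saturation, since low doses may miss inhibition. Subtract matching particle-free lysate backgrounds, then calculate R = normalized fluorescence with fucoidan / normalized fluorescence with vehicle for each particle in each independent culture. Compare the responses through the coating-by-fucoidan interaction on log signal.

An uncoated R above one with a coated R near one suggests masked blockade. If the coated R instead falls below one, the reversal supports albumin recognition. Matching increases offer no such evidence.

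This stimulation is only narrowly documented, so measure it for your polymer. Check viability and surface SR-A1 at your chosen dose, and confirm any receptor assignment by knockdown.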